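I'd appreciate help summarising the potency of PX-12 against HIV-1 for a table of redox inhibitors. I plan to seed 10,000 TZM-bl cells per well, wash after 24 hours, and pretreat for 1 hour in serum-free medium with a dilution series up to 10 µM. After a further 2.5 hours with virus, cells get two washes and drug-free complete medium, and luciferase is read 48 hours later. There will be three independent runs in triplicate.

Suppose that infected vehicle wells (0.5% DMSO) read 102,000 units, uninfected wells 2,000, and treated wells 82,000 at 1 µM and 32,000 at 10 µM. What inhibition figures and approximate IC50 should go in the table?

Subtracting the uninfected signal leaves 100,000 units for vehicle, 80,000 at 1 µM and 30,000 at 10 µM. These correspond to 20% and 70% inhibition, and logarithmic interpolation puts the midpoint near 4 µM.

Luciferase also depends on cell number, and PX-12 is a thiol-reactive compound that can inhibit growth at micromolar concentrations over days. Here exposure lasts only 3.5 hours, followed by two washes and two days of recovery. Explaining the whole effect would require losing about 70% of the cells, or nearly two doublings, from that pulse. That is the less likely reading, although a partial contribution is possible because thiol modification can outlast washing. A 20% cell loss at 10 µM would still leave about 63% inhibition and move the IC50 only to roughly 5 µM.

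Serum-free medium removes albumin that would otherwise consume some PX-12, so potency may be higher than in serum-containing assays. This is a condition to state beside the value. The DMSO and washes are shared with the vehicle wells, and little free drug should remain to inhibit luciferase two days later.

The table should give 20% inhibition at 1 µM, 70% at 10 µM and an apparent IC50 of about 4 µM, refined by fitting the full series. A footnote should specify TZM-bl reporter activity after a 3.5-hour serum-free exposure, read at 48 hours. Viability should be measured after the same pulse before the effect is described as selectively antiviral.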